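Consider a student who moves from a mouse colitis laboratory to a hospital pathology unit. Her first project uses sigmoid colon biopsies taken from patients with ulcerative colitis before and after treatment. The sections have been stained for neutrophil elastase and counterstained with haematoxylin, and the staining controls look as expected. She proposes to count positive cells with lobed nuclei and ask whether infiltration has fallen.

Does anything from her old laboratory argue against this? There, she would have had reason to distrust a simple Ly6G count, since the distal colonic epithelium of mice expresses that marker alongside neutrophils. Separating them takes an independent marker and exclusion of epithelial cells.

Her biopsies, though, come from people. Humans have no direct orthologue of Ly6G, and her stain detects elastase. Although the organ and the question are familiar, the source of the mouse problem is missing, and she should proceed with her proposal.

She should conceal the patient and visit labels, choose fields by a consistent rule and count stained cells with the appropriate nuclear shape. As usual, she should record neutrophils in the lamina propria and epithelium and note crypt abscesses. She then divides by the amount of tissue examined, using the same convention throughout, and compares each patient's two visits in a paired analysis. A consistent fall can be read as reduced neutrophil infiltration at the sampled site.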